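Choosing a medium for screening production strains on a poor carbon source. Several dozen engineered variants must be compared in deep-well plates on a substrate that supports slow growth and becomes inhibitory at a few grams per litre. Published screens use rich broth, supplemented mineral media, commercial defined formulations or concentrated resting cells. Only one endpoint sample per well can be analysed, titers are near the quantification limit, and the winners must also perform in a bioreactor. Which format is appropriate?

Use the defined mineral medium intended for the bioreactor, with a heavy inoculum and several small substrate additions. Feeding builds a measurable endpoint titer while keeping the substrate below inhibitory levels.

1. Preculture in the same medium with substrate plus a little glycerol, then wash and inoculate at a matched OD of about 1.
2. Buffer with 100 mM MOPS for bacteria. Add vitamins and, only if necessary, about 0.5 g/L of defined amino acids.
3. Start with 1 to 2 g/L substrate and add similar pulses as it is consumed. Set the schedule and endpoint, typically 48 to 72 hours, using sacrificial wells of the parent.
4. Use 0.5 mL in square 96-well plates at 300 rpm with a 50 mm throw and low-evaporation covers.
5. Run randomised triplicates, including the parent with and without substrate on every plate. Measure product, residual substrate and OD from the one sample, which also reveals overfed slow growers.
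6. Confirm the best five or so in flasks, then two or three in the reactor.

If titers remain too low, use resting cells at OD 10 to 20. They are also preferable when the process has a non-growing production phase, but can hide growth defects. A commercial defined formulation is convenient if affordable at scale. Keep rich broth for checking pathway activity, since it largely ranks production from the broth itself.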